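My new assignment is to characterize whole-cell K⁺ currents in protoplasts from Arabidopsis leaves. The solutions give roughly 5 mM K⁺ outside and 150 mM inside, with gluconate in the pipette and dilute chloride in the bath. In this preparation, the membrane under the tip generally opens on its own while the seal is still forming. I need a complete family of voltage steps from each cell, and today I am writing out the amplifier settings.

I should hold at a command of 0 mV from before contact, throughout settling, and for 20–30 seconds between sweeps. Sitting near E_K looks natural because little K⁺ current should flow there. Yet leaf protoplasts that break in ahead of the gigaseal often develop a worsening inward current at negative holds and are lost. At zero, I can usually expect the current to ease to a stable value within ten minutes.

What does that choice cost me? A quiet baseline says little about the seal, so I must measure input resistance and access with small steps. Something like two-thirds or more of the AKT2-like conductance can remain active, which rules out ordinary leak subtraction and means I need positive pulses to close the channels. One-second steps from +120 to −160 mV will cover the range, since brief hyperpolarization is tolerated. I must also correct for the junction potential, as my zero may really be about −23 mV.

The advice reflects a single laboratory's work with protamine-coated pipettes, with no known voltage threshold. Before holding any lower, I would compare drift and survival in spare cells.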